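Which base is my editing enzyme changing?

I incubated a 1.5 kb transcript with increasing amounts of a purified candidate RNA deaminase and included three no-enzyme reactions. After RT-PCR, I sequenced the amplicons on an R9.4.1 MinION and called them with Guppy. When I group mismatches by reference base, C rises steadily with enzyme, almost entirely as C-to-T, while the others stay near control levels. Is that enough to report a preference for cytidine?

Best answer: Yes, provided the rise clearly exceeds the variation among your no-enzyme reactions.

Grouping errors this way becomes risky in direct RNA sequencing with R9.4.1 and Guppy. There the modified nucleotide is physically inside the pore, and a change on cytidine can show up chiefly as extra errors at uridine. Identifying the base then requires ranking individual sites against unmodified controls.

You sequenced RT-PCR products, however. Your pores saw DNA made from the four standard nucleotides, with each edit already copied into a true sequence change. No RNA modification remained to disturb the calls. Deamination turns C into U, which appears as T in the amplicon, just as you observe.

Carry on with your analysis. Express all reads in the transcript's orientation, exclude the primer regions, and divide T calls at reference C by all base calls at reference C. Subtract the no-enzyme mean, which accounts for background from reverse transcription, PCR and sequencing. Plot that value against enzyme amount alongside the other substitution types, and report C-to-U editing of this substrate.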